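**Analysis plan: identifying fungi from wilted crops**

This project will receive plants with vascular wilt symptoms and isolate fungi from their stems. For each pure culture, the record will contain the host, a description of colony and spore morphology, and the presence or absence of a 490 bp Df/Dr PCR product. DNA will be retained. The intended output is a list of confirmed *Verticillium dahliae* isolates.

Obtain an ITS sequence with ITS1/ITS4 for every culture to be named, and determine where it falls among trusted references. Do this even when host, morphology and PCR agree, since *Gibellulopsis nigrescens* can satisfy all three. *V. isaacii* and *V. longisporum* A1/D1 may also pass the PCR.

Use good reads from unmixed cultures. Build an alignment containing the ten *Verticillium* species and *G. nigrescens*, make the lengths equal, and infer a tree with bootstrap support, rooted on *Gibellulopsis*. Let this placement override both the band and the leading database hit. Where it is unclear, add elongation factor 1-alpha.

Next, test with A1f/A1r, because ITS cannot separate *V. longisporum* A1/D3 from *V. dahliae*. Confirm only members of the *V. dahliae* group that lack the 310 bp product in a run whose positive control works. List unsequenced positives as presumptive, with *G. nigrescens* not excluded.

Specificity data for Df/Dr are limited. Including known *G. nigrescens* DNA will show whether it cross-reacts locally.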